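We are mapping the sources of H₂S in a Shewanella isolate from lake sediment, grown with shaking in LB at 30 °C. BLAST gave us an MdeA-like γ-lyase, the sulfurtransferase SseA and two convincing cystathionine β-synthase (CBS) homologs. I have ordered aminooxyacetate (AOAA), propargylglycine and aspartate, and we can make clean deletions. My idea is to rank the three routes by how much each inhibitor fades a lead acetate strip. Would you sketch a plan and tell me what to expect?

Expect AOAA to darken your strips. Your CBS homologs are probably CysK and CysM, which build cysteine from O-acetylserine and sulfide. They depend on pyridoxal phosphate, as CBS does, and AOAA attacks that cofactor. Since net H₂S equals production minus consumption, inhibiting them while MdeA remains active increases release. A ranking based on fading would miss this, and the sink can matter even in LB at a low inhibitor dose.

1. Sort the candidates into producers and consumers by annotated reaction. Give this the most care, because it sets the direction of your prediction. If a homolog is a true sulfide-producing CBS, AOAA could lower the signal.
2. List what each inhibitor could hit on both sides. With two cysteine synthases and a dominant MdeA, predict a rise with AOAA, loss of most staining with propargylglycine, and little change with aspartate.
3. Compare untreated cultures with cultures given 50 μM AOAA, 7.5 mM propargylglycine or 3 mM aspartate.
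4. Hang 2% lead acetate strips above them for about 20 hours. Keep the controls below saturation, because a black strip cannot show an increase. Normalize to cell density, quantify by methylene blue, and titrate anything active. High AOAA doses may also suppress the γ-lyase.
5. Delete and complement the candidates, including the suspected consumers. If both AOAA and loss of cysK raise H₂S, and restoring the gene reverses the mutant's rise, you have good evidence for a sink. AOAA should have little further effect in that mutant if CysK is its target.
6. Look for a minor SseA contribution by comparing an mdeA mutant with an mdeA sseA double mutant in 10 mM cysteine.

The AOAA rise is known from *S. oneidensis* alone, and CysK inhibition is inferred from genetics, so measure the effect yourself. Anaerobic sulfite or thiosulfate respiration uses separate reductases and would need its own experiments.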